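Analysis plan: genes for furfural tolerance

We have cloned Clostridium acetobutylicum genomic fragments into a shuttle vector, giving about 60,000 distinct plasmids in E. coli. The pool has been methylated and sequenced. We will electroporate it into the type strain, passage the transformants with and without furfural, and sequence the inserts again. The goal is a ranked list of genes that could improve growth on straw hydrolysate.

The ranking depends on how many inserts reach Clostridium. Cells conventionally harvested near OD600 1 may give only a few thousand transformants per microgram, so useful genes could be missing before selection begins.

We will therefore harvest at OD600 0.2–0.25, growing about five times more culture to compensate. Working anaerobically, we will wash twice in ice-cold sucrose-phosphate buffer, resuspend in 1/200 of the culture volume and add DMSO to 10%. Each 590 µL portion will receive at least 10 µg of Φ3T I-methylated library, one pulse (4 mm cuvette, 2.0 kV, 25 µF, infinite resistance) and at least four hours of recovery in 2×YTG at 37°C.

A thousandfold gain is possible, but laboratories report mixed results, so we will first test the batch with empty vector. Total library transformants will be estimated as colonies divided by the fraction plated. Because division during recovery can inflate that figure, we will also sequence the pool before selection. Only inserts well represented there will be ranked by enrichment in furfural over the untreated control. The rest will be reported as untested.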